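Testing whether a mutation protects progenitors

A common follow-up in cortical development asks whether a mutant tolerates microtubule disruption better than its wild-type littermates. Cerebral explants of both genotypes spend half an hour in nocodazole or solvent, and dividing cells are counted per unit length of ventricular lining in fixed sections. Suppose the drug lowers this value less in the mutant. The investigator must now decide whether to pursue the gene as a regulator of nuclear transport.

The mutant may simply spread less. Nocodazole can thin the wall and elongate its lining roughly 1.25-fold, which by itself removes about 20% from the density. Within each genotype, trace the lining between matched anatomical landmarks and divide treated length by solvent length. Multiply the treated density by this ratio, carrying its error forward, and only then compare drug responses. A surviving difference justifies live tracking to separate transport from mitotic delay. Because laboratories disagree about the spreading, establish its size in your own preparations.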